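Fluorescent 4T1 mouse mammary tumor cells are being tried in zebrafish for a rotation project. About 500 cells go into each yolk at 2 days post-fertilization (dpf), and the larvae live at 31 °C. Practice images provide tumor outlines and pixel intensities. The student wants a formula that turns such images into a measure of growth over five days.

Image daily, pilot a second site under matching conditions, and let the curve's shape choose the formula.

Each cell contributes light, so B = Σ(area × mean intensity), taken over all deposits, should be proportional to cell number. Confirm this with known inocula.

Cells divide at rate g and disappear at rate d, giving dB/dt = (g − d)B. Both rates can depend on location. Yolk burden can therefore rise, remain level, or sink while the same cells prosper in the perivitelline space.

The rates can also change with host age. B16 melanoma at 31 °C can reach roughly 170% of baseline by day 3, or 250% for tumor-repopulating cells, then fall sharply at 5 to 6 dpf. Dexamethasone averts the fall, which tentatively implicates immunity. A constant fitted rate would average these phases together.

To separate them, factor the overall change:

B(final)/B(0) = [B(peak)/B(0)] × [B(final)/B(peak)].

The factors are net growth and persistence. Because labs see different shapes, use them only if your pilot peaks, fixing that day beforehand for the main run. Otherwise, report the left side.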